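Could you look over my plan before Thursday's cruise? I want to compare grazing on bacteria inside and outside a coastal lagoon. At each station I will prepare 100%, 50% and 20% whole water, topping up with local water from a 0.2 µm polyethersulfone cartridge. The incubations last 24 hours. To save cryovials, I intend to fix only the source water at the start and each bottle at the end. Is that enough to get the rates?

Rates calculated that way would count cells introduced with the diluent as new growth. Expect your filtrate to contain about 12% of the source prokaryotes, so the 20% bottles will start near 30%. That adds roughly 0.4 per day to their apparent growth and inflates grazing too.

1. Plan with N₀ = N × [D + (1 − D) × f], where N is source abundance, D is the whole-water fraction and passage f is 0.09-0.15. Treat that range as provisional.
2. Above all, pack enough vials to sample every bottle at time zero.
3. At each station, divide the filtrate count by the source count to obtain f. Set the threshold to include small, dim cells, and never subtract this count as a blank.
4. Incubate a bottle of filtrate alone, because its cells can multiply.
5. Regress ln(Nₜ/N₀)/t on D using measured counts. Grazing is the negative of the slope.

When comparing stations, remember that the passing cells are a distinct taxonomic mix, so your dilute bottles will hold a shifted community.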